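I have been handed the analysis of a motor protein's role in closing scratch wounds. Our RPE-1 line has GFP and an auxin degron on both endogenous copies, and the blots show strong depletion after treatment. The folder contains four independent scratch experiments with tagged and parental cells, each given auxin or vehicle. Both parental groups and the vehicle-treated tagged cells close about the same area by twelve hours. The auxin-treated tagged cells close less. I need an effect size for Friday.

Most people would start by comparing auxin with vehicle in the tagged line, and I want to be sure that vehicle is a fair baseline before I do the same.

It would be unfair if the GFP fusion had already weakened the motor. In an assay needing high activity, the control would then resemble a knockdown, and the difference would shrink or disappear despite good degradation. That is why I would normally build a new line with just a minimal degron and a short epitope.

But the tagged cells in vehicle close the wound as well as their parent does. This was measured side by side, in the very assay and at the very time point I am analyzing. The fusion supports normal closure, and auxin alone does not slow the parent. I can keep this line and use the ordinary comparison.

First, I will measure the open area at zero and twelve hours with the same segmentation settings for every image. Subtracting the final area from the initial area gives the area closed.

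Second, I will average the fields and wells within each condition on each day. That leaves four biological replicates, which are my units for statistics.

Third, for each replicate I will calculate 1 − I/V, with I the area closed by tagged cells in auxin and V the area they closed in vehicle. I will report the mean and its confidence interval and plot the individual values.

Fourth, I will show the parental groups and the depletion blot beside that result. With P as the parent's closure without auxin, I can list 1 − V/P to document that the tagging cost is near zero.

My conclusion will be that depleting the motor reduces wound closure by the estimated proportion. Someone taking these cells into a different assay should repeat the parental comparison there. For Friday, I have everything I need.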